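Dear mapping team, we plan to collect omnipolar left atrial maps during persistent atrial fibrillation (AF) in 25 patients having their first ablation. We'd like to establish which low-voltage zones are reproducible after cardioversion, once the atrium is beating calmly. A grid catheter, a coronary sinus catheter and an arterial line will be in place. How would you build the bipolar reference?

Dear colleagues, you'll be finding something in a heavily taxed system and looking for it again at rest. Impairments often vanish that way, because the remaining capacity is enough for an easy task. Cultured liver cancer cells, for instance, can tolerate a toxic antisense drug while living on glucose, probably because they hardly need the mitochondria it harms.

Cardioversion gives the atrium a comparable reprieve by lowering its rate. Muscle that loses voltage when driven quickly recovers, so a reference in sinus rhythm or at 600 ms would have you rejecting reproducible zones.

No slow map can establish artefact on its own. Expect only about a tenth of the zones missing at 600 ms to stay missing at 250 ms. Before ablating, we would pace the proximal coronary sinus at both intervals, slower first, with matched settings and density. We'd accept only 1:1 capture, pause for falling pressure, and analyse separately anyone unable to sustain 250 ms. Zones below 0.5 mV at 600 ms will be reported as fixed, those low only at 250 ms as functional, and those normal at both as unconfirmed.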